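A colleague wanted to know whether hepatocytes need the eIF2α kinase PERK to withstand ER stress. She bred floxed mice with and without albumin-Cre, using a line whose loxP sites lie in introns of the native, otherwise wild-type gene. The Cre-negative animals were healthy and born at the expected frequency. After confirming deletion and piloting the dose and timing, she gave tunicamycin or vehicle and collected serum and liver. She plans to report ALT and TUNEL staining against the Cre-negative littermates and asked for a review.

Her controls are appropriate. Healthy Cre-negative mice deserve suspicion when they are homozygous mutants kept well by an added wild-type transgene, particularly if the mutant protein is still made and competes with the rescuing protein. In such animals, plentiful transgene RNA may provide enough protein for development but too little for an acute challenge. They then need to be checked against littermates with an endogenous wild-type allele.

In her line, the floxed sequence is the endogenous gene itself. Without Cre, both copies make normal PERK from their own promoter. No mutant protein is competing, and nothing depends on the output of a rescue construct. There is therefore no reason to breed an additional heterozygous reference group or estimate a wild-type share of the protein.

She should proceed with the planned analysis, comparing Cre-positive and Cre-negative littermates under vehicle and tunicamycin. Sections should be scored blind, with each mouse counted as one replicate. The interaction between genotype and treatment will test whether losing PERK worsens the injury caused by the drug.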